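Dear student,

A marker gets called specific after a finite search, and may belong equally to things that the search omitted.

The mouse line Ucp1-CreERT2 deletes genes in brown fat and looks clean in the commonly sampled organs. It nevertheless acts in scattered cells of the choroid plexus, a small brain structure easily left out of a survey.

In flatworms, nanos is used to count germ cells. Near a hatchling's future ovaries, though, many cells express it without the confirming marker piwi-1. They are probably not germ cells at all, and including them raises the count.

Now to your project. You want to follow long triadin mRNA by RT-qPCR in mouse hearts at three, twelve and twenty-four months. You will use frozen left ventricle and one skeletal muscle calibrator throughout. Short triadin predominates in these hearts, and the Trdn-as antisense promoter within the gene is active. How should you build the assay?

Choosing a "unique" exon means trusting another finite search, the annotation, and whatever it omits will be counted unnoticed. Your equivalent of those unexpected cells is a sense RNA from the Trdn-as promoter, which splices an unannotated first exon onto triadin's 3′ exons. Distal primers would overstate the long mRNA, and an age trend might belong to the wrong transcript.

You need no second stain, just a forward primer upstream of that promoter. Start in the last shared sequence, around exon 8, and cross the splice into skeletal-specific exons 9–10, omitting the cardiac-specific end. Intermediate isoforms can share this junction, so obtain long reads before attributing a change to the longest form.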